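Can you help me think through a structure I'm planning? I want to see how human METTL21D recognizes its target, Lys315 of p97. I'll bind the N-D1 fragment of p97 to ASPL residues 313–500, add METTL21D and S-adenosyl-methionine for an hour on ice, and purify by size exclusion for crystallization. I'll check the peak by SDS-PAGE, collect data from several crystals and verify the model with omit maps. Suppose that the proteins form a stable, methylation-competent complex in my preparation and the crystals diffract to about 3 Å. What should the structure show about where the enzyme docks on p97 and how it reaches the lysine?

Let's start with where Lys315 sits: in D1, buried near the central channel of the p97 hexamer, where a folded enzyme cannot readily reach it. This ASPL fragment dismantles the ring, exposing the lysine and surfaces previously covered by neighbouring subunits.

Now we compare our sample with full-length p97. Could removing D2 discard the main docking site? For that to mislead us, D2 would have to dominate recognition while the remaining contacts still supported both methylation and a stable complex. That is unlikely, since those properties show that our fragment retains a productive binding site. We could miss secondary contacts, but the catalytic encounter must occur on D1.

Our sample also differs from a pre-reaction complex because SAM permits turnover, and crystallization allows plenty of time. We may therefore capture S-adenosyl-homocysteine and methylated lysine. That should alter local chemistry much more than docking. At 3 Å we can place domains and many side chains, but we need mass spectrometry to count methyl groups confidently.

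So we should see METTL21D docked on D1 of an ASPL-bound p97 subunit released from the hexamer, using surfaces that were inward-facing or buried between subunits. The Lys315 region should sit against the enzyme, with the side chain extending into its active-site channel toward the cofactor. Superimposing that subunit on the intact hexamer should make METTL21D clash with its neighbours, showing how ASPL-driven disassembly provides access. Our maps will settle the exact contacts and any local loop movement.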